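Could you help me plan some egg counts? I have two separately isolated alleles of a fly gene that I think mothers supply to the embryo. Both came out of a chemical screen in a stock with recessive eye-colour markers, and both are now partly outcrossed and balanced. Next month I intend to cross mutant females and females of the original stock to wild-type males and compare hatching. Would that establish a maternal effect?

Add balancer heterozygote mothers, and compare them with the original stock before looking at the mutants. Screen parents can be poor hatchers. One Zuker *bw; st* parent hatches about half its eggs, against over four-fifths for partly outcrossed heterozygotes, which changes an apparent deficit by about 30 points.

To see where yours stands, use the same males throughout and score 300 to 400 eggs per genotype, over several collections, after 48 hours at 25°C. If both controls hatch well, go ahead with your comparison.

If the parent does badly, fix embryos at 50 and 90 minutes and stage them with DAPI. A sperm tail marker will show whether undeveloped eggs were fertilized. Analyze everything, then drop eggs that have not completed cycle 1 from all genotypes and analyze again. Report both results and the fractions dropped. You lose sight of the earliest mutant effects, and you will not learn the mutation's share of unhatched eggs.

If the controls still differ or the mutant lag disappears, try outcrossing and retest. If they converge and both alleles remain behind, the gene is the likely cause, so proceed to rescue.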